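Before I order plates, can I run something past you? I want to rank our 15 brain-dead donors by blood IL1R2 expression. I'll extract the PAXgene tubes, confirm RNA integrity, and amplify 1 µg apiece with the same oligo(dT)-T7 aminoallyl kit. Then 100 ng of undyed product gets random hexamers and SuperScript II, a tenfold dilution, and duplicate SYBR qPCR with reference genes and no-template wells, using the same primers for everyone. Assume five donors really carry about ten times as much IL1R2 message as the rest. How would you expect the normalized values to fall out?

Let's follow the message through. Oligo(dT)-T7 priming and transcription give us antisense RNA containing aminoallyl-U. Random hexamers can prime that strand, SuperScript II can copy through the small, undyed modification, and the resulting cDNA works with an ordinary primer pair. So we have a usable template.

Could amplification scramble the donors? It does favour some transcripts over others, but that bias depends mostly on sequence and length, and we are comparing the same amplicon with the same kit in everyone. If IL1R2 is recovered half as well as a reference gene, that factor cancels between donors. Differences in overall yield, including those from varying globin content, are largely absorbed by the references. What remains might be roughly half a cycle to one cycle, whereas tenfold is about 3.3 cycles. That could swap close neighbours, but is unlikely to erase the gap.

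We should also consider that amplified RNA is shortened and biased towards the original message's 3' end. A distant amplicon would lose signal and be more sensitive to degradation. However, we are confirming RNA integrity, and IL1R2 is readily detected in neutrophil-rich whole blood, so a tenfold donor-specific loss is unlikely. If the primers are still to be chosen, we can place target and reference amplicons within a few hundred bases of the poly(A) site.

We should expect the five donors to form a clear high group, with normalized values around ten times those of the other ten, or a delta Ct about 3.3 cycles lower at good PCR efficiency. The ratio may be somewhat off tenfold, and the order among near ties will be uncertain, but the separation should hold. Go ahead and order the plates.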